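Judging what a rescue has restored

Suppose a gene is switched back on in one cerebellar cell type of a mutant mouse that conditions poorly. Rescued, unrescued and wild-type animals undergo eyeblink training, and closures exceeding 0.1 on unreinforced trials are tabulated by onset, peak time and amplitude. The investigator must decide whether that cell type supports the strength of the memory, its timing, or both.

Assigning two functions requires evidence that timing recovered beyond what stronger learning would imply. The 0.1 criterion collects slight, randomly timed movements along with learned blinks. As learning improves, their proportion falls, so average onset and peak can both normalize although the learned blinks were always punctual.

The analysis therefore begins with a plot of amplitude against latency for each group, restricted to stable baselines. Learned responses tend to be large and peak near the expected puff, whereas incidental ones are small and widespread.

The decisive step is to include trial amplitude in the principal model for each latency:

`latency ~ group + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Amplitude must overlap between groups and must not be centered within animals or groups. The fit is then repeated with a higher threshold, fixed without knowledge of group.

A role in timing gains support if rescued and unrescued mice still differ among large blinks of similar size. Otherwise that role remains unproven. Because adjustment can also remove a true joint effect, both adjusted and unadjusted estimates are reported with confidence intervals.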